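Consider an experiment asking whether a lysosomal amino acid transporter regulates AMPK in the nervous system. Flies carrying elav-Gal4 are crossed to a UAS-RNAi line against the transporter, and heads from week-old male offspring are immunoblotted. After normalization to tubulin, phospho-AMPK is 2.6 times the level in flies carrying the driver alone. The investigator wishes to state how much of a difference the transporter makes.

The proper denominator comes from flies driving a non-targeting hairpin, because neuronal hairpin expression alone can elevate head phospho-AMPK about two- to threefold. Driver-only and undriven flies miss this response, and a second transporter hairpin may repeat it.

Cross elav-Gal4 to a matched GFP hairpin and process the offspring in parallel. Calculate gene effect = knockdown signal / GFP-hairpin signal, with a confidence interval. Were that control to double the signal, only 1.3-fold would remain. Include two or three unrelated driven hairpins, and regard only an increase clearly beyond their spread as suggesting specificity.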